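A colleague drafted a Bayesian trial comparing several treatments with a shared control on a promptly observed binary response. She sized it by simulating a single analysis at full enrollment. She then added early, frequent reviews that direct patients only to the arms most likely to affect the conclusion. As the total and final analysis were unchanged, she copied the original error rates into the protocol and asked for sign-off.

The copied rates do not describe this design. Her reviews drop arms by expected loss, which can inflate familywise error. The suspected cause, not yet demonstrated, is that dropped arms carry chance highs or lows into the final analysis.

She should first confirm that her single-stage design has enough power and some unused type I error. Next she should simulate the actual dropping rule under the null, keeping the total fixed, and add one batch at a time to the opening stage until familywise error reaches its target. This is the essential revision, and the wait may be a substantial fraction of the trial.

She should then verify power under the alternative. In both scenarios, she should record each review's best decision and gain, meaning the largest expected rise in the probability of deciding correctly from another batch. If she wants early stopping, she can replay those records, stopping when the gain is at or below a threshold, and adopt the largest threshold meeting both targets. Sign-off should await validation on independent simulations.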